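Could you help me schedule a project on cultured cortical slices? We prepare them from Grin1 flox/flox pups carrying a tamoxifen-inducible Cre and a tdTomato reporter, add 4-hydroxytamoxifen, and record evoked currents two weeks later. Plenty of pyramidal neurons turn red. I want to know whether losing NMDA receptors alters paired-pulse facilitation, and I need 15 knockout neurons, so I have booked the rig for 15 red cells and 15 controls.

Run a pilot before fixing that booking. A neuron can switch on its reporter and keep its NMDA current, and including such cells dilutes your effect.

Penetrance depends on the driver and cell type. In neurogliaform cells, Nkx2.1-Cre removes nearly all NMDA current. With Htr3A-Cre and the same allele, expect roughly a quarter to be null and half to keep NMDA/AMPA ratios above 1, even in older pups. Those figures are provisional and cannot predict your cultures.

With GABA receptors blocked, measure each neuron's AMPA peak at −70 mV. Block AMPA receptors, measure the NMDA peak at +50 mV with the same stimulus, and divide NMDA by AMPA. Verify several with AP5, and inspect absolute NMDA amplitudes, since larger AMPA currents also lower the ratio.

Call a cell affected if it falls below the range of matched controls. Then book 15 divided by the affected fraction, which means 30 red cells if half qualify. Plot facilitation against the ratio, keeping escapers as controls from the same cultures. Pool only if loss proves uniform.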